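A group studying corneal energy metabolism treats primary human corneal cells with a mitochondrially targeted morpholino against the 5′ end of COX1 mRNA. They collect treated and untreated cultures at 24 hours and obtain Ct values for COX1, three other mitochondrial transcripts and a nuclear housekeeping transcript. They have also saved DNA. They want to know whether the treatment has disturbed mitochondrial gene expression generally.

At steady state, a transcript's abundance is R = gs/k, where g is genome copy number, s is production per genome and k is the decay constant. A morpholino's inability to cleave RNA does not guarantee that any term stays fixed. Indeed, blocking COX1 translation this way can deplete its message quickly and substantially in human cultures, though not in isolated mitochondria.

Each ideal PCR cycle doubles the product, so R is proportional to 2^(−Ct). Define ΔCt as target minus reference, and ΔΔCt as treated minus untreated ΔCt. Fold change is then 2^(−ΔΔCt).

A nuclear reference retains both organelle-wide and COX1-specific changes, so that ratio alone cannot diagnose general damage. Mitochondrial references cancel shared changes. Therefore use both: a fall against each, with DNA copy number constant, implies selective loss.

Attributing this to impaired translation requires more. Label new proteins under emetine, and verify that an internal-site morpholino spares synthesis and RNA, as expected. Even then, the cause remains a proposal, since ribosome inhibitors inexplicably lower, raise or spare COX1 mRNA in different labs. Implicating k requires half-life measurements. With evidence from just one line, check each target in the corneal cells themselves.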